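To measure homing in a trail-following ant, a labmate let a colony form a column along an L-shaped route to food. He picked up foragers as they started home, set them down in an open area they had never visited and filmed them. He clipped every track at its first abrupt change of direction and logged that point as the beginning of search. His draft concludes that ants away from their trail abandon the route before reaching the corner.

The conclusion depends on the footage he removed. An ant that has travelled an L can turn onto its remaining arm without any scent or recognisable surroundings, apparently prompted by her own running estimate of position. She may do so when only 40–80% of the first arm is behind her. Falling short of the corner therefore cannot show that she has abandoned the route.

He should restore the tracks and section them at turns of over 60° lasting at least 20 cm. He should then take each ant's heading from her first turn to her second and apply the Rayleigh test, multiplying the number of ants by the squared mean resultant length. Dispersed headings in an adequate sample would fit his reading. Clustered headings whose 95% confidence interval matches the inner arm, while excluding the directions to the fictive nest and release point, would support retracing. He should then test the following section too.

Switching is documented in just one species. Until he has checked his own, the draft should say only that the ants reoriented.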